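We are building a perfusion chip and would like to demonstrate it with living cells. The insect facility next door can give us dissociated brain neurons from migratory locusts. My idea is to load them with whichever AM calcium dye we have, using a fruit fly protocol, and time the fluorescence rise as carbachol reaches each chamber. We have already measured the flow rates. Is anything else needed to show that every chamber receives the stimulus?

Choose the dye deliberately, or working chambers may appear blocked. Several common AM indicators are soon packed into compartments and ejected by cultured locust neurons, whatever they do in flies. Begin with Cal-520 AM, incubating at 30 °C for 90 minutes with 8 µM in HEPES-buffered L15. In an open dish, confirm that 5 µM calcimycin, a calcium ionophore, produces a clear rise. Repeat this in another dish after a full run's duration. Experience with Cal-520 covers week-old or older antennal lobe cultures, so your cells must pass before you interpret chip recordings.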